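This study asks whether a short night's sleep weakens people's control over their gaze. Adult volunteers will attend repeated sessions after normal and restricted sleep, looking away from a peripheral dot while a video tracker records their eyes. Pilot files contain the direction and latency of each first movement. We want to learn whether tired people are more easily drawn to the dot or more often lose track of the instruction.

Both explanations lower mean accuracy, while slower responding could raise it and conceal either. We will therefore analyze accuracy as a function of the interval from dot onset to saccade onset.

**Sampling.** Fixation offset will tell volunteers to move within 450 ms. The dot will follow that offset unpredictably by 0–350 ms. Early guesses will be allowed and retained. After practice stabilizes, we will gather several thousand trials per person and condition, densely covering intervals of 70–170 ms.

**Outcomes.** We will fit individual curves that permit a dip, using sliding 30 ms bins. The primary outcome is the interval at which accuracy recovers to 75%. Capture is the mean of max(0, 0.5 − accuracy) across 70–170 ms. Lapse rate is one minus plateau accuracy, located separately for each condition. If tired volunteers are still improving at 300 ms, we will lengthen the deadline and sampling so that slow recovery is not counted as lapsing. Confidence intervals will come from bootstrapping trials.

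**Validation.** Published findings are inconsistent, so anyone running this protocol should first confirm a chance baseline and locate the dip, expected near 100 ms.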